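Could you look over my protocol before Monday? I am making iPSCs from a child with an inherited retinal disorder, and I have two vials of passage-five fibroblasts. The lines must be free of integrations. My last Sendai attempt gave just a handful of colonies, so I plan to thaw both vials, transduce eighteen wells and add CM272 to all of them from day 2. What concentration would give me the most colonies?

Please change the design before you thaw anything. With CM272 following Sendai, all eighteen wells could yield nothing. The compound switches on type I interferon response genes in fibroblasts, and that probably shuts down the vector's RNA replication. Once the factors are gone, making chromatin easier for them to bind achieves nothing. This warning rests on little evidence and the mechanism is unproven, but your cells are too scarce to gamble.

First, keep one vial frozen and pick a route. You can repeat Sendai with no drug, dividing the colonies you need by your previous colonies per well to get the well count. Alternatively, transfect episomal plasmids and then treat, expecting around three times the untreated episomal yield. Dosing before Sendai and rinsing is no safe compromise, as it is untested and the antiviral genes would already be active.

Second, if you choose plasmids, establish the dose on a few cells. Try 200 nM for 48 hours and adjust it to lower the ratio of H3K9me2 to total H3 without slowing division. There is little headroom, because growth drops by about half at roughly 300 nM.

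Third, get the timing right. Your treatment belongs after transfection. Should a later project permit inducible lentivirus, use the 48 hours directly before doxycycline, leaving no gap, since the histone mark returns within two days.

Fourth, include vehicle wells with this child's cells and the same vector. Score colonies per cell seeded at about day 30, and do not expect treated colonies to appear early.

Finally, explore your original idea only with surplus cells. Test OAS1, MX1 and MX2 after exposure, and take an increase as a warning of complete failure. Use three Sendai wells with drug and three without, tracking viability and vector RNA for a week. If treated cells stay healthy while that RNA drops, restriction is more likely than toxicity.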